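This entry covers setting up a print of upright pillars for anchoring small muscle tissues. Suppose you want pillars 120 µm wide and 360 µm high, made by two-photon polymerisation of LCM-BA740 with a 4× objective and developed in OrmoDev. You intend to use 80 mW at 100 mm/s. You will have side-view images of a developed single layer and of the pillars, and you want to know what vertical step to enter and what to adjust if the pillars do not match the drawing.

Enter a step of no more than 30 µm. At 80 mW and 50–200 mm/s, this keeps structures a few hundred micrometres tall intact. Do not copy the step from the single-layer image, because that height overestimates what a stack tolerates, by around five times at 50 mm/s.

If pillars are short, misshapen or absent while the single layer survives, look at the step first and bring it down to 30 µm. Widely spaced layers probably overlap too little to hold together in the developer. Neither a higher power nor a slower scan within that speed range will rescue them.

If the single layer also washes away, increase the power or scan more slowly. Faster scans need more power for a layer to survive.

If pillars are intact but too tall, check whether you have raised the power or tightened the step unnecessarily, since both add height. Divide the measured height by 360 µm to see the overshoot.

For this job, print at 80 mW and 100 mm/s with twelve layers spaced 30 µm apart.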